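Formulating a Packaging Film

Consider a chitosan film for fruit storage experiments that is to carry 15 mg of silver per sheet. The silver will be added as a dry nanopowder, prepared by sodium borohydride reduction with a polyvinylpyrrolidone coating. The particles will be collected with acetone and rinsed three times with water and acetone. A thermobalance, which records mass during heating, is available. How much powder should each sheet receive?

Most people would burn off the coating and call the remainder silver. That leaves the sheets short of metal, because silver powder prepared this way retains sodium borate despite the rinses, and borate does not burn. The remainder sets only a maximum.

Record an X-ray diffraction pattern with Cu Kα radiation. Compare peaks below silver's first, near 38° 2θ, with the borates tincalconite and borax. If they match, first try rinsing with water alone, then rescan to learn whether it worked, watching for lost or clumped particles.

Whatever the pattern shows, dissolve a weighed sample of the final powder in nitric acid and measure silver by atomic absorption. Divide silver found by sample mass to obtain the silver fraction.

A student might ask, "Why doesn't the salt rinse out, and would a different explanation change what I do?" The borate comes from the borohydride, and acetone probably drives it back out of solution at each rinse. The assay holds whether or not that explanation does, since it measures silver directly. Give each sheet 15 mg divided by the assayed fraction.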